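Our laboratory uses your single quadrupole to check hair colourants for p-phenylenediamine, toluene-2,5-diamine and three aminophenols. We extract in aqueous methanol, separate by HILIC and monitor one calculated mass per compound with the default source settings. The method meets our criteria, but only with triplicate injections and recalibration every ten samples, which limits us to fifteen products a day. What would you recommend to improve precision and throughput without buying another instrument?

I would add isotope-labelled internal standards and protect the analytes from oxidation, then optimise the source. These compounds oxidise readily both in the vial and during electrospray, so a single calculated mass may capture a varying share of each one.

To find the main cause, inject one fresh standard six times, scanning m/z 100 to 250, then compare an aged standard and a spiked extract.

- Changing ion ratios within the peak suggest source oxidation. The protonated ions are m/z 109 for p-phenylenediamine, 123 for toluene-2,5-diamine and 110 for the aminophenols, so look one and two units lower. Reduce the capillary voltage stepwise, optimise the cone voltage, and clean or replace the needle. Monitor the steadiest ion, or sum the related ions if selectivity allows.
- A steady decline with vial age suggests oxidation in solution. Add about 0.1% ascorbic acid to standards and extraction solvent, check that it elutes clear of the analytes, and use amber vials at 4 to 8°C.
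- Shifting retention or distorted peaks point to the HILIC conditions. Dilute extracts to at least 80% acetonitrile, inject 1 to 2 µL, maintain about 10 mM ammonium formate and re-equilibrate with at least ten column volumes.
- A response that falls after product injections suggests surfactant buildup. Dilute further, add a column wash and divert unwanted portions of the run to waste.

Add the internal standards at extraction, ideally one per analyte. Choose labels at least four mass units heavier, so their oxidised ions stay clear of the analyte channels. If you already have a UV detector, it is a good fallback for quantification at colourant concentrations, with the mass confirming identity.

Once repeatability is around 3% or better, validate single injections against your present procedure, with one daily calibration and a check standard every ten samples. That should at least double your throughput, provided extraction keeps pace.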